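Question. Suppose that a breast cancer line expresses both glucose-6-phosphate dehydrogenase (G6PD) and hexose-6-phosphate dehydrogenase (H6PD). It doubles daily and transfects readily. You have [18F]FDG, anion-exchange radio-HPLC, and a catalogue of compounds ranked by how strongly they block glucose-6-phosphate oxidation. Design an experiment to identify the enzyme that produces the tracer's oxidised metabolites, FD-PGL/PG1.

Model answer. The catalogue ranks compounds on a reaction that differs from the one under study, because the tracer is a modified substrate. Potency belongs to an enzyme, a drug and a substrate together, and may change when any one is replaced. Within a cell, the level of a product also reflects precursor supply and onward removal, which a drug may disturb.

Here the obvious purchases, DHEA and G6PDi-1, can both increase FD-PGL/PG1 and tracer uptake, although which explanation applies is unknown. Two unrelated G6PD inhibitors failing to lower the peak would seem a strong case for H6PD. Genetic depletion can give the opposite answer, with most of the peak disappearing along with G6PD and hardly any along with H6PD. Not all laboratories find this pattern, so it must be tested in this line.

The design must allow that inhibition measured with glucose-6-phosphate does not foretell even the sign of the change in FDG metabolism. Test each compound in lysates with FDG-6-phosphate and with glucose-6-phosphate, against solvent, using 30 mM substrate and 0.6 mM NADP+ and reading at 340 nm. A flat baseline with the fluorinated substrate does not exclude G6PD.

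Make the assignment in intact cells. Knock down each enzyme separately, immunoblot both at about 72 hours, and label for an hour in 1 g/L glucose. Express lactone plus acid as a fraction of total peak area, and name the enzyme whose depletion reduces it.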